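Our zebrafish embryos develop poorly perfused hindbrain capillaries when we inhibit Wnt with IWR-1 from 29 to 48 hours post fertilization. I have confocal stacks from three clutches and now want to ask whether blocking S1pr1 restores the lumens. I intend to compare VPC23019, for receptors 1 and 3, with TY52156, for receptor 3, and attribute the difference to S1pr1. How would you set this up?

Your perfusion counts will reflect whichever fish receptors the drugs actually block, regardless of their mammalian labels. TY52156 at 100 µM is S1pr1-selective in embryos, whereas 50 µM VPC23019 apparently inhibits S1pr1, S1pr2, S1pr3a and S1pr5a. Subtraction would therefore cancel your target. Nor is JTE013 a dependable control, since 50 µM does not rescue S1pr2 overexpression.

Start with TY52156, but verify it, as the evidence is limited. Overexpress each receptor separately by one-cell mRNA injection, treat from 5.5 to 24 hours, and require fewer affected embryos than with vehicle only for S1pr1.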